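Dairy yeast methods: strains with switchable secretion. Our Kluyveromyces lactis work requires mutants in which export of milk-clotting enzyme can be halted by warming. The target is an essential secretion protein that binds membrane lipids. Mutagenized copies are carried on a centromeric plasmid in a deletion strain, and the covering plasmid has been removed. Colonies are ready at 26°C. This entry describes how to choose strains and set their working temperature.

1. Copy each master onto plates at 26°C, 33°C, 35°C and 37°C, with the parent alongside. Testing only the hottest condition can miss mutants, because responses to heat may offset a defect. Some Saccharomyces boi1 alleles stop growth at 35°C but permit it at 37°C, perhaps because a supporting membrane lipid increases. That precedent concerns one gene, so let your plates show whether it applies here.
2. Record temperatures beside the plates, as a small error could conceal a mutant.
3. After about two days, save anything that grows at 26°C but fails at any temperature the parent tolerates. Regrowth on a hotter plate is no reason to discard it.
4. Repeat the whole range with serial dilutions, and assign each strain its own restrictive temperature. The highest setting need not give the tightest block.
5. Verify wild-type rescue, sequence, and rebuild the mutation on the same vector, so that the defect is tied to the gene.
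6. Profile again after integration or any other redesign, because the phenotype may shift.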